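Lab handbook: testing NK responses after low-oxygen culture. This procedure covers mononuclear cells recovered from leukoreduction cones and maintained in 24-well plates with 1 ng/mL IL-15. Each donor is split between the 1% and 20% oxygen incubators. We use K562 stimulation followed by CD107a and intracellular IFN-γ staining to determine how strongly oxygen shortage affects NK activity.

1. Seed whole PBMCs labeled with a division dye. Purified NK cells show little difference in these flow readouts.

2. **Harvest for flow on day 3.** Waiting until day 7 lets CD107a converge and can invert the IFN-γ result, probably because the 20% cells lose cytokine output as they multiply.

3. Stimulate for five hours in the original oxygen condition, so that hypoxic cells are not reoxygenated. Include target-free wells.

4. Calculate each donor's net percentage of positive NK cells as stimulated minus unstimulated. Record net at 1%, net at 20%, and the first divided by the second, because a falling denominator can mimic recovery.

5. If IFN-γ is higher at 1%, compare matching dye peaks. A smaller gap suggests a division effect.

6. Keep day 7 for proliferation and target death. Killing remains poor even after degranulation evens out.

7. Pilot both days in a few donors, as this schedule has limited support. Repeat the pilot for new chambers, high-dose IL-15 or feeder-expanded cells, which may behave differently.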